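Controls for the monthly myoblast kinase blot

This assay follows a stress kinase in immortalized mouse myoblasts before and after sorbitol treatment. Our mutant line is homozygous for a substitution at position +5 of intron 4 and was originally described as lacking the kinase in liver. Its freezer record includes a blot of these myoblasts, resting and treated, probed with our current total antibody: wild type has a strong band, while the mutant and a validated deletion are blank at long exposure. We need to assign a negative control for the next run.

Use the mutant myoblasts as the negative control, and expect both of their lanes to be blank.

An allele of this kind needs caution when its only evidence of absence comes from another cell type. A change outside the first two intron bases can allow some correct splicing or an in-frame skip. That concern applies to Gcn2 Atchoum, which was described as protein-free in macrophages but makes GCN2 in resting and irradiated fibroblasts. Here, the freezer record already covers our cells, our antibody and both conditions, with a deletion alongside. The choice does not depend on the liver description, so the routine procedure applies.

1. Thaw wild-type and mutant cells from the recorded stocks, because those are the cells to which the validation applies. There is no need to grow the deletion again for this run.
2. Prepare a resting and a sorbitol-treated dish of each line. The wild-type pair shows whether the stimulus worked, and the mutant pair gives the matching background.
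3. Lyse straight into denaturing buffer so that phosphatases and proteases have little time to act.
4. Load equal amounts of all four lysates on each of two gels. Probe one membrane for total kinase and the other for the phosphorylated form, which keeps either antibody from hindering the other.
5. Check a total-protein stain, since an empty lane is only informative if its sample was loaded and transferred.
6. Accept the run if both wild-type lanes contain total kinase, treatment raises its phosphorylation, and the mutant has no band at that position. Quantify the wild-type bands against loading as usual.
7. Cite the freezer record in the run sheet, so that later readers can see why this line counts as a negative in this assay.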